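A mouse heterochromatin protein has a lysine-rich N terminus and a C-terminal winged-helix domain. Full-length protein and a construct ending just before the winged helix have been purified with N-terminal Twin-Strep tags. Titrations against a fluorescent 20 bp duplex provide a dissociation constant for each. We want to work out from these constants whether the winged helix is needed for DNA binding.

Remove the tag from both proteins and measure again. The reason follows from how affinities combine.

In a simple model, a short duplex binds either the winged helix, with association constant a, or the lysine-rich surface, with constant b. Full-length affinity is a + b, and truncated affinity is b. Hence

R = KD(truncated)/KD(full-length) = 1 + a/b.

Let the tag leave only a fraction f of the nearby surface's affinity. Then

R(tagged) = 1 + a/(fb).

The factor f does not cancel. When a dominates, full-length binding hardly changes, yet R grows by roughly 1/f. Longer DNA may engage both surfaces together, changing R again.

Therefore, titrate tagged and repurified, tag-free pairs against about 1 nM duplexes of 20, 40 and 60 bp, matching buffer and GC content. If cleavage fails, move the tag to the opposite end of both. Calculate R(tagged)/R(untagged) at each length, and favour the untagged values when it differs from one beyond replicate error.

The model shows only that interference is possible. Call the domain necessary only if its removal abolishes binding under all these conditions.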